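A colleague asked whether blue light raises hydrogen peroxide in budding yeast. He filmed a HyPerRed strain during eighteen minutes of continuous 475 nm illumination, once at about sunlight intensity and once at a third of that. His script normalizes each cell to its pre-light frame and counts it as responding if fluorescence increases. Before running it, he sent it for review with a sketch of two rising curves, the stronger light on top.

The sketch probably has both direction and order wrong. Blue light can bleach HyPerRed more than peroxide brightens it. Draw a shoulder lasting around two minutes, then a decline, with the stronger light underneath despite producing more peroxide. The shoulder's length is not well established, so check it in the films.

The script could miss every responding cell, since responding here means fading less than an insensitive probe. Film C199S cells identically at both intensities and normalize them the same way. Divide each sensor value by the control mean for that frame and intensity, and look for ratios above 1.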